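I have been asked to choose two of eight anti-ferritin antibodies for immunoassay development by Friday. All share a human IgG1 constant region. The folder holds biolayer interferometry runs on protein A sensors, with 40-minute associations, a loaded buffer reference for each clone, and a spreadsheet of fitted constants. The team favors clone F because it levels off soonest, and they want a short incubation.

My shortlist depends on why F levels off early. It could bind quickly, or binding ferritin could hasten its departure from protein A. That would lower the plateau, bring it forward and probably inflate the observed rate, so I might be rewarding an artifact. The references only tell me how fast unoccupied antibody leaves. A shared constant region is no reassurance, since such antibodies can still behave differently.

I'll look for late declines in the unsubtracted data, but a flat ending settles nothing. For each clone, I need equally loaded sensors held for up to two hours in the top ferritin concentration, an irrelevant protein and buffer, plus an irrelevant antibody in ferritin. If only the matching combination declines faster than its reference, I'll flag it, even if the traces never cross.

Flagged clones get remeasured after covalent attachment to amine-reactive sensors, before I rank anything. The rest can keep ordinary subtraction, although both finalists must show matching curves and constants when coupled covalently. If that can't happen by Friday, I'll label the shortlist provisional.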